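A bacterial geneticist would naturally assume that a mutant kinase giving normal reporter output is a normal enzyme. Yet a remnant of activity can drive the entire response, so important residues get labelled dispensable. The damage appears when the purified enzyme's rate is measured.

A microscopist might similarly trust a well-spread platelet. With its myosin motors mildly inhibited, however, it looks much the same while pulling far less, probably because shape requires little force. Both observers are reading a gauge that fills long before activity peaks.

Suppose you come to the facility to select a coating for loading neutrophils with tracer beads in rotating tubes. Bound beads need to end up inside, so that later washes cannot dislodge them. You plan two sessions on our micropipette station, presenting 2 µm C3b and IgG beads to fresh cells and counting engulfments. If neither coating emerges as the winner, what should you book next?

Consider how little that test demands. The operator establishes and maintains contact, and wherever a setup does part of the work, unequal candidates can reach the same endpoint. Opsonin strength corresponds to kinase rate or platelet force, and the engulfment count to reporter output or shape. The resemblance is one of pattern, since forced contact has not been proved responsible. Still, a tie could lead you to choose C3b and leave much of your tracer on the surface.

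Neutrophils that readily accept both coatings from a pipette are a poor guide to suspension, where bound IgG beads enter more efficiently. Please book the flow cytometer. Prepare Atto647-oligonucleotide beads with matched coatings, titrated below maximal uptake, and shake ten per cell in serum-free medium at 37°C for 10–25 minutes. Divide each sample on ice, add 1 µM complementary BlackBerry Quencher strand to one half for ten minutes, and fix both. Divide quenched by unquenched mean cell fluorescence, correct for the residual signal of free beads, and select the coating with the larger protected fraction within donors.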